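A food analyst would naturally assume that drug residues stay put in a refrigerated egg. Metronidazole does not. For reasons still unknown, much of it disappears over several weeks, and a perfectly calibrated instrument then reports too little. An assay sees whatever the specimen has become, so preservation must be settled at the outset.

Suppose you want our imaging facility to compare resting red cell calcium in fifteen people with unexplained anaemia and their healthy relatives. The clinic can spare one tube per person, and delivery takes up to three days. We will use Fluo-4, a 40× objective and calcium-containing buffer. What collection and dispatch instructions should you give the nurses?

Your blood, like the egg, has time to change before our calibration can help. The direction and remedy, however, are particular to red cells. Left warm in heparin or EDTA, they can become leaky to calcium and read high, probably because dwindling glucose and ATP undermine its removal. You could mistake transport damage for a clue to the anaemia. Eggs can be frozen, but that would burst your cells.

We recommend citrate-phosphate-dextrose-adenine (CPDA) tubes at 4°C. Protecting energy stores and membranes seems to outweigh maintaining plasma calcium or pump activity, and either cold or CPDA can hold the resting signal for about three days. Ask the nurses to fill to the mark, refrigerate at once, pad the tubes away from cold packs, and put a healthy sample in every box. Experience elsewhere is mixed, so first bring us a few patients and relatives. We will read their blood fresh and after 24, 48 and 72 hours of simulated transport, and set your delivery deadline from each donor's drift.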